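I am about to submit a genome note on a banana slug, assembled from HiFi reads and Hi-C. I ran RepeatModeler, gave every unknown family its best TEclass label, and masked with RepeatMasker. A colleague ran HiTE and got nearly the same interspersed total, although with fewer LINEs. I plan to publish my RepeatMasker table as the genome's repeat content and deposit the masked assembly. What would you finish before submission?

Run standalone Tandem Repeats Finder on a copy of the assembly in which the interspersed repeats are hardmasked. Both of your discovery pipelines seek transposable elements, so their agreement says nothing about long satellites, which RepeatMasker's short-repeat search can also miss.

Work scaffold by scaffold with `2 7 7 80 10 50 500 -d -h -l 10`. Repeat one chromosome at a maximum period of 2000, and prefer that setting if it recovers appreciably more.

Next, turn the hits into zero-based intervals and take their union with RepeatMasker's. Publish union length over assembly length, with a row for the newly found tandem bases. Deposit the original assembly softmasked with this same union, after checking that transcript-supported coding exons are largely untouched. Your total could climb by twenty points or more, though support for that scale is narrow and a tandem-poor slug would hardly move.

Finally, present LINEs and the other classes as ranges spanning your result and your colleague's. Forcing a label onto every unknown family may have inflated your LINE share, so flag those assignments as provisional.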